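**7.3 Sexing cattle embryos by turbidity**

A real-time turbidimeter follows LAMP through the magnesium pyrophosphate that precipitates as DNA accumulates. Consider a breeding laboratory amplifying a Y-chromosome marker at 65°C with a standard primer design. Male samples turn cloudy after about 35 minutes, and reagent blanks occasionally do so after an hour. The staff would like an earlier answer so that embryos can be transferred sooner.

Begin by shortening both fold-back segments, F1c and B1c, from their 5′ ends. They pair within a strand and often perform better at 12-17 nt than at the customary 20-22, so comparing only standard designs can miss the best assay.

Prepare four matched pairs spanning that range, with segment Tm values near 57, 52, 47 and 40°C. Leave the remaining sequences alone. Incubate each with replicate positives and blanks for 90 minutes, since performance changes irregularly with length. Select for clear blanks first and speed second. Improvement is common but not assured.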